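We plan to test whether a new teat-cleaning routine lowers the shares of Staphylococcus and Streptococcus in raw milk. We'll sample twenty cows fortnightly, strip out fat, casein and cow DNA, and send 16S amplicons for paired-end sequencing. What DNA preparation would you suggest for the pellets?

Your readout must come from inside thick walls, and poorly reached material tends to look absent. Spectroscopists see this when a signal enhancer does nothing for unground fungus, probably because it cannot penetrate.

For your cocci, even mechanical force can fall short, probably because some walls hold. Beads alone can lower both shares, and Shannon diversity, while yields look fine, leaving you less signal in which to detect a decline.

Put enzymes ahead of the beads and column: 30 minutes of lysozyme with mutanolysin at 37 °C, then 30 of proteinase K at 55 °C. The benefit varies among labs, so verify it against undigested replicates. Before the trial, beat a whole-cell standard containing both genera, Gram-negatives and Corynebacterium gently and hard. Either may prove more accurate, so fix the setting by its fit to the standard's known composition.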